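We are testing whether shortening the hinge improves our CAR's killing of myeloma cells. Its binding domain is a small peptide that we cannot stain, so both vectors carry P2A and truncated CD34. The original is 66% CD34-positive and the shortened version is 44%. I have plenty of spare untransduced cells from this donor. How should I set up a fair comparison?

Start with an anti-CD3ζ western, using an antibody to the cytoplasmic region. Even closely related vectors can both produce CD34 while only one accumulates CAR, so dilution alone could create a false hinge effect.

Load equal reduced protein from all three cultures. Quantify the transduction-specific band above endogenous 16 kDa CD3ζ, dividing by loading control and then by 0.66 or 0.44. If the values are comparable, mix two parts original culture with one part untransduced cells and dose by CD34-positive count. If either CAR is nearly absent, extra cells won't fix the comparison. Sequence that vector and test it without the marker.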